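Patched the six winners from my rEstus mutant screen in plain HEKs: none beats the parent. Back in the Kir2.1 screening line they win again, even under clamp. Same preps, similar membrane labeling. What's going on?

My best bet is that you selected for resistance to Kir2.1. The channel shrinks the response of ASAP-type sensors like rEstus and shifts their midpoint positive, probably by packing against the voltage-sensing domain. This needs no current and leaves membrane labeling normal, so resistant mutants can win even under clamp.

Still, make sure the clamp is good, because 3 nA of Kir current through 8 MΩ of uncompensated series resistance is a 24 mV error, enough to favor a shifted response curve. Patch isolated cells, compensate about 80%, and record full fluorescence curves from −120 to +80 mV, with the same holding potential and normalization voltage in both lines. Then add 0.3 mM barium to the screening cells, confirm block and repeat.

- If the advantage survives, as I expect, transfect plain HEKs with Kir2.1, nonconducting Kir2.1-V302M, or an unrelated membrane protein. Rescue by both Kir constructs alone points to the channel protein, although it wouldn't prove binding.
- If it disappears in barium, it depends on Kir current, most likely through voltage error. Rerank using the blocked curves, comparing midpoint, slope and total range.
- If neither Kir construct restores it, suspect the line's background or culture conditions. Test its actual parental HEKs and an independent Kir2.1 clone in the same medium. Also check whether a fluorescent marker in the line leaks into your sensor channel, since added background favors brighter variants in ΔF/F.

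Start with the parent and your best two mutants, about eight cells per condition, interleaved across days. Look at absolute responses as well as rankings. With resistance, the parent gets worse in the Kir line while the mutants lose less.

If so, rescreen the library, since you may have discarded better variants. Try Kir2.2, which interferes much less, titrating its DNA against resting potential. First clamp the parent and several variants with and without it to confirm that curves and rankings hold. If you must keep Kir2.1, try A79W in the sensor's S1 helix to reduce interference, rechecking the curve and kinetics in your backbone.

For a general-purpose sensor, keep the parent for now and add a second cell background to the next screen. Before discarding these six, try the best two in the cell type you ultimately care about.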